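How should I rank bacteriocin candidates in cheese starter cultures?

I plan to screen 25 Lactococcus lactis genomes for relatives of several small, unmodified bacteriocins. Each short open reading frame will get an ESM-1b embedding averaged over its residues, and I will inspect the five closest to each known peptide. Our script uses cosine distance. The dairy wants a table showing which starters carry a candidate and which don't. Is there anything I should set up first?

Best answer: Let a retrieval test choose your distance. In whole E. coli genomes searched with these embeddings, cosine can leave a real microcin outside the top five, whichever other microcin is the query. Manhattan and Euclidean distance do better there, though results differ between labs, and the advantage isn't established for lactococcal bacteriocins.

Take complete Lactococcus genomes with known bacteriocin genes. Extract short reading frames from all six frames, using a length window that covers your family, and embed them as you will the starters. Leave the averaged vectors unnormalized, because Euclidean distance on unit-length vectors just repeats the cosine ranking.

For each query q and candidate x, calculate Manhattan distance, Σ|qᵢ − xᵢ|, Euclidean distance, √Σ(qᵢ − xᵢ)², and 1 − cosine similarity. Sort each from smallest to largest and note where the known genes rank, excluding self-matches.

If all three miss them, examine your extraction and embeddings before marking any starter negative. If only cosine leaves them outside the top five, switch to Manhattan or Euclidean. If cosine finds them as reliably as the others, keep your script and screen the 25 starters.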